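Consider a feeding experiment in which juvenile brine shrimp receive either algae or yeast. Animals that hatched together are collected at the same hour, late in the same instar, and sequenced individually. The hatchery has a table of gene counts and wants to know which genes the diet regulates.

Suppose log expression is locally y = a + bT + cP, with diet T and molt phase P. Subtracting group means gives b + cΔP. Equal age does not ensure ΔP = 0, and replication cannot shrink a systematic lag, so cΔP may exceed b.

Hence we must measure P. Use PC1 of variance-stabilized kkv and nvd1 counts, first checking in staged shrimp that these Daphnia premolt markers transfer. Comparing diets within a marker-defined sub-stage shrinks ΔP. Testing `~ phase + diet` against `~ phase` handles the remainder, provided both diets are replicated and overlap in phase.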